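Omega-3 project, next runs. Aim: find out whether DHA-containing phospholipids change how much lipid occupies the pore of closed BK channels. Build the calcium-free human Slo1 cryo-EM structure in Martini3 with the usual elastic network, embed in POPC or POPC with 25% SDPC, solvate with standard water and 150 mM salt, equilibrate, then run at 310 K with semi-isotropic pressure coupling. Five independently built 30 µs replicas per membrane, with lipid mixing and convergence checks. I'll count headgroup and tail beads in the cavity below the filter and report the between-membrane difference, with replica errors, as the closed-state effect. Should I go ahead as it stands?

Sampling is my first thought, because a lipid lodged in the cavity could stay for microseconds. Still, five independent 30 µs builds with mixing and convergence checks should expose that as disagreement between replicas. Bead counting is also a slightly uneven measure, since different tails map different numbers of carbons to each bead, but that is modest and recoverable from the same trajectories. And if the cavity simply fills in both membranes, an unchanged total is a legitimate answer to how much lipid it holds.

That assumes the model gets the filling right, though. Lipids can reach the calcium-free cavity through lateral openings between neighbouring S6 helices, and those gaps are only about a chain or two wide. Entry should depend sharply on their width. My elastic network suppresses helix bending, while leaving subunit packing free to shift if it is built chain by chain. A small geometric error could therefore exclude both lipids or admit both freely, and every replica would share it.

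The competition inside matters for the same reason. Incoming lipid replaces water in a hydrophobic space close to drying out, and each standard water bead stands for four molecules. That is a crude description of a cavity only a few beads across. If water is too easily displaced, both membranes will hit the same ceiling artificially. Meanwhile, DHA's advantage in threading a narrow gap comes from flexibility that a handful of beads only approximates. I can't count on these errors cancelling, because they act on the very difference I want, and longer runs would only tighten the error bars around it.

I'll run the Martini replicas to mix the membranes and generate starting states, but add one step before calling the difference a closed-state effect. I'll backmap lipid-filled and empty snapshots from each membrane and see whether atomistic runs without the network support the same openings and occupancy trend. I consider the bias a serious possibility, although I can't predict its direction.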